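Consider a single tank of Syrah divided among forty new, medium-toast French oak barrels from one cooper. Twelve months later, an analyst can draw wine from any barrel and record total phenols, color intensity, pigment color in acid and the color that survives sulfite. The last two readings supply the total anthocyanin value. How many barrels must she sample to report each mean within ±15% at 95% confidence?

A small difference retains the scatter of both parent readings. Write anthocyanins as A = P − R, total pigment minus scaled resistant color. Their coefficient of variation is then CV = 100 × √[Var(P) + Var(R) − 2Cov(P,R)]/mean(A). Polymerization shrinks the denominator, so CV can reach 30–50%, against roughly 3% for phenols or color.

Setting the interval's half-width, t × CV/√n, to 15 gives n = (t × CV/15)², with n − 1 degrees of freedom. At 40%, she needs thirty barrels.

She should first try HPLC or pH-differential measurements on shared samples. Sparse evidence from other wines suggests 3–10%, although the gap's cause remains unknown.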